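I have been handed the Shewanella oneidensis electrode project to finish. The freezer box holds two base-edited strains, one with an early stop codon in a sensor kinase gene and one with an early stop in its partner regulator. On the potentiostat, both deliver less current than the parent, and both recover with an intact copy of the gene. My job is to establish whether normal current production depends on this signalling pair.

Each edit leaves one partner behind, and that protein might lower the current by signalling inappropriately. Rescue cannot tell me, since it also restores the partnership. I don't know how common this is, so I will delete both genes and run that strain beside the parent and both singles. If its current drops and restoring both genes repairs it, the pair is needed. If its confidence interval rules out a meaningful drop, the pair is dispensable in these reactors. For now, I can say only that disrupting either gene lowers current.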